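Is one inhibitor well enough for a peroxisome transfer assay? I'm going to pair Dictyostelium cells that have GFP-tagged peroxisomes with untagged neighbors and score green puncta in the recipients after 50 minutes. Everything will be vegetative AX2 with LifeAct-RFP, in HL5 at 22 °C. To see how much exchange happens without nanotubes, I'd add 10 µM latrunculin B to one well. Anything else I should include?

Blocking actin with latrunculin B is the familiar choice, but in your cells it produces the opposite of a tube-free well. Nanotubes become upwards of ten times as frequent, an increase that mostly reverses half an hour after washout. You want 50 µM cytochalasin D, which leaves no tubes that can be detected.

Run a pilot with four wells at identical DMSO: solvent only, 10 µM latrunculin B, 50 µM cytochalasin D, and the pair. Score unfixed cells by brightfield or a promptly imaged membrane dye, since fixative damages tubes and LifeAct depends on F-actin. The pair is your real test, as untreated wells have so few tubes that zero looks much the same.

Afterward, rinse and make sure the cells regain their shape and crawl, because how well they withstand that dose is still unclear. Also remember that cytochalasin can affect engulfment and motility, so fewer transferred puncta won't alone implicate tubes.

If latrunculin keeps or adds tubes, both cytochalasin wells lose them, and the cells recover, make cytochalasin D your control. If tubes linger or cells stay impaired, switch dose or inhibitor.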